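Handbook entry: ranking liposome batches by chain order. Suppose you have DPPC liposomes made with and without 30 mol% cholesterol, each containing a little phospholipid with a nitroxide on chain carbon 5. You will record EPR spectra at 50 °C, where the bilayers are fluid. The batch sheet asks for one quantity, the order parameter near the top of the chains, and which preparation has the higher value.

A probe's spectrum reflects two separate things, order and correlation time. In simulated fluid DPPC, cholesterol slows this probe about twofold while barely changing the host segment's effective time. Results differ between labs, so anyone reporting host rates should check by simulating their own system. This sheet asks only for order.

1. Record both spectra at the same temperature, because order depends on it.
2. Extract the order parameter as usual, because width alone mixes order with time.
3. Rank the batches by that value, because simulated probe and host order agree closely.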